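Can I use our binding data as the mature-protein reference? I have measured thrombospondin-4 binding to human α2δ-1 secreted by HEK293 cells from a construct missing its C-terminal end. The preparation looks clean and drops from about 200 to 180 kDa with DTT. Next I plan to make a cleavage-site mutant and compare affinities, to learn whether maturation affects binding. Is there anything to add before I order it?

Yes, check your reference first, or you may compare two uncleaved proteins and wrongly conclude that maturation makes no difference. Your type of construct can give that gel shift with most molecules still in one piece. Binding is no evidence of maturity either, since uncleaved preparations bind both thrombospondin-4 and gabapentin.

Probe reduced and unreduced lanes with an anti-δ antibody, keeping the region around 25 kDa on the gel. Strong signal at 180 kDa with little released δ indicates mostly uncleaved material.

Also compare intact masses with and without 10 mM DTT, incubated overnight at 4 °C. Desalt, then use linear-mode MALDI-TOF with sinapinic acid. Cleaved protein should shed about 11 kDa plus glycans, while a continuous chain barely changes. Resolve any disagreement by repeating under denaturing conditions.

If the main species keeps δ and its mass, as I would expect, report your affinity as that of mostly uncleaved soluble α2δ-1. Your maturation experiment then needs a demonstrably cleaved preparation, which the mutant cannot supply.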